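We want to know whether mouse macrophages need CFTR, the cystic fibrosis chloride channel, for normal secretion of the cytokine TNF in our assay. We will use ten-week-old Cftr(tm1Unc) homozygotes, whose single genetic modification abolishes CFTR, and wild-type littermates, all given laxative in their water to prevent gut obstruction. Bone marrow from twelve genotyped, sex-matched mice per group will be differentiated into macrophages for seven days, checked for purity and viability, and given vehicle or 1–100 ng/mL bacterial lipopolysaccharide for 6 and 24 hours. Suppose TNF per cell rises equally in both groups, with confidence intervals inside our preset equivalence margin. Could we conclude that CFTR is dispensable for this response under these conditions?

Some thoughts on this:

An equal response only shows that CFTR is dispensable if the mutant cells really lack it. A small amount of working channel can preserve considerable function, so a leaky allele would undermine the conclusion. However, Cftr(tm1Unc) disrupts the coding sequence and is a functional null, unlike alleles that leave some normal transcript or partly active protein. With genotyped homozygotes, we have no plausible reservoir of channel to sustain the response.

We should then consider whether the animals' history could conceal a difference. Mutants may have gut inflammation and altered microbiota despite the laxative. Both groups receive that treatment, though, and littermates share their genetic background and early environment. Seven days of differentiation also yields newly formed macrophages in a common medium. Some imprint on the marrow could persist, but it would have to cancel a CFTR effect closely across the doses and both times to create false equivalence, which seems unlikely.

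Could the assay flatten a real difference? Strong lipopolysaccharide stimulation might push both groups to a ceiling, and one late sample might miss delayed secretion. Our hundredfold dose range, starting at 1 ng/mL, and sampling at 6 and 24 hours make those explanations weak. A few contaminating cells would not rescue the mutant cultures either, since they would carry the same mutation. The purity and viability checks, together with expressing TNF per cell, cover differences in the number of responding macrophages.

Finally, twelve mice per group could miss a subtle effect, but we are not relying on a nonsignificant difference. Noisy data would widen the confidence intervals and make them harder to fit inside the preset margin. If they do fit, we have evidence that any effect is smaller than the size we decided would matter.

We could therefore conclude, with good confidence, that CFTR is dispensable for lipopolysaccharide-induced TNF secretion by these bone marrow-derived mouse macrophages, within that margin and at the doses and times tested. The experiment can proceed as designed.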